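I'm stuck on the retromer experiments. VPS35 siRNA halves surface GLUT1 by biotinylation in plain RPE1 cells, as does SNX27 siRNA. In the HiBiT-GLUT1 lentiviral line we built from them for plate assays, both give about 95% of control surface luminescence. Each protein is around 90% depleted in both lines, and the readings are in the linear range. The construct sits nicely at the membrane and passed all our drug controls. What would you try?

I'd first suspect that the reporter is overexpressed. A strong lentiviral promoter can supply so much new GLUT1 that the surface level barely depends on recycling, and the excess can saturate SNX27 and retromer so that little is being rescued even in control cells. Membrane localisation and drug controls wouldn't reveal either problem.

Check the construct sequence today, though, because the other good candidate is the C terminus. SNX27 binds the PDZ motif at the very end of GLUT1, and any tag, linker or leftover 2A residues there will block it. If so, rebuild with a native end and HiBiT in the first extracellular loop. Also look at the raw luminescence if you normalise surface to lytic signal, since missorted GLUT1 is degraded and both can fall together.

The most informative experiment is your usual biotinylation with both lines side by side, with and without VPS35 siRNA, probing for GLUT1 and HiBiT. The inputs will show the degree of overexpression. If tagged GLUT1 stays put, the problem is its level or design. If it halves, the plate readout is at fault, most likely because dead or leaky cells let LgBiT reach the internal pool. Washing before reading and checking viability should sort that out.

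For overexpression, retransduce at a multiplicity below 0.3 with a weak or inducible promoter, or pick dim clones, aiming for endogenous levels or less. HiBiT is sensitive enough to allow that. Meanwhile, a cycloheximide chase over four to eight hours may expose faster surface loss after knockdown by removing the supply of new protein.

The most dependable fallback is to knock HiBiT into the same loop of endogenous SLC2A1. Alternatively, stain the parental cells with the HTLV receptor-binding domain ligand for GLUT1 and read them by flow. Whichever you choose, make a clear drop with SNX27 and VPS35 siRNA the test it must pass before you scale up.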